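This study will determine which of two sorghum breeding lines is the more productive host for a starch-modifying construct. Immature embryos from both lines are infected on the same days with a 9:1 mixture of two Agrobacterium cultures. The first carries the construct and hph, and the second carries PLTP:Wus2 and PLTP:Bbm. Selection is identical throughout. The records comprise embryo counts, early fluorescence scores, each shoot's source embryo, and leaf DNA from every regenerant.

We will compare the lines directly by their yield of independent, morphogene-free events per infected embryo.

Such yields can mislead when a separate morphogene culture expresses Wus2 from a weak promoter such as Axig1. Too little WUS may then reach neighbouring trait-only cells, making even a good host look unresponsive. Our vector drives Wus2 from the strong PLTP promoter, so that concern does not apply and no vector change is planned.

Each regenerant will be tested by PCR for the trait, hph and the morphogenes. Escapes and morphogene carriers will be excluded from the event count. Plants from one embryo will be distinguished by adaptor-ligation PCR of T-DNA junctions, with wild-type DNA identifying background bands. Plants sharing a junction pattern will count once.

For each line and infection day, we will divide events by all embryos infected. We will report the mean difference between lines, paired by day, with a 95% confidence interval. Fluorescence will be reported separately as a measure of delivery. A consistent yield advantage will be read as better host performance under this protocol.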